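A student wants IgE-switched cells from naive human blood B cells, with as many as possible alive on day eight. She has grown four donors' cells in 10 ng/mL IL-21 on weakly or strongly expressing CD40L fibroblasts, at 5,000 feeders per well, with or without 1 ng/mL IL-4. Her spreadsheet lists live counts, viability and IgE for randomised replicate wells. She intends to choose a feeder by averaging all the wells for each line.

Each count reflects division minus death. CD40L drives division, while IL-4 can reduce survival, particularly under strong CD40 signalling. The feeder's effect therefore depends on IL-4, and the model needs a product term.

Let A be −1 without IL-4 and +1 with it. Let B be −1 for weak feeders and +1 for strong. Allowing each donor a baseline, fit every response as

y = b0 + b1·A + b2·B + b12·A·B.

Subtracting weak from strong gives 2(b2 + b12·A). Averaging over both media cancels the interaction and leaves 2·b2. But IgE requires IL-4, so her relevant difference is 2(b2 + b12). With negative b12, the average flatters the strong line.

She should thus expect better early survival and expansion on abundant weak feeders. She can keep 5,000 per well, titrate IL-4 from 0.1 ng/mL at seeding only, and replenish just IL-21. For numbers alone, she should omit IL-4.

Few clones support this ranking, so her own fit should decide. A later harvest needs rechecking, because strong feeders can catch up in IgE during week two.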